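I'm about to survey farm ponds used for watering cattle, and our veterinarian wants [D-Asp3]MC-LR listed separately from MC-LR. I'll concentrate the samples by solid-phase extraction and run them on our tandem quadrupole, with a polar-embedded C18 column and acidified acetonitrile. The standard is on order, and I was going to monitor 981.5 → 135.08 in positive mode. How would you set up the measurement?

Run pond extracts beside your standard before trusting that transition, because it also counts any overlapping dmAdda isomers. Identify your compound by 539.3, 375.2 and 599.4, then see whether 553.3, 361.2 and 585.3 rise together beneath it, beyond what the standard produces. That pattern means the isomers are there.

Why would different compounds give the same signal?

They lack a methyl on the Adda backbone, while yours lacks one at residue 3, so the masses match. Both keep the Adda end that produces 135.08, and they overlap on your type of column. Fragments covering only one site differ by 14 Da. That much is known, though how often ponds contain these isomers is not.

To measure yours alone, try 539.3, qualified by 375.2. Both are faint at low levels and need quantitative validation, including limits. Check with a standard that [Dha7]MC-LR separates, as it also gives 539.3.

Keep your original transition for ponds that pass with adequate sensitivity. Where the pattern appears, send the veterinarian summed isomers until a selective transition is validated.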